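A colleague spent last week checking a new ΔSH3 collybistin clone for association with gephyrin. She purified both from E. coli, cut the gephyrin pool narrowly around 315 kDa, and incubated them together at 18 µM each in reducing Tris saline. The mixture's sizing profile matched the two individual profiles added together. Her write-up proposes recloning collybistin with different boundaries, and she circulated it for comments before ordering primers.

The telling detail is the narrow 315 kDa cut, which left her only trimers in a lipid-free reaction. Perfectly good ΔSH3 collybistin gives this profile under those conditions, so recloning is premature. She should recover gephyrin's higher oligomers near 1.2 MDa and test both pools with and without about 17 µM Folch brain lipids in dodecyl maltoside. Either oligomers or lipid should produce a void complex, apparently beyond 5 MDa, and together they should produce most. Fraction gels and runs of each protein alone with lipid will show whether that peak requires both partners.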